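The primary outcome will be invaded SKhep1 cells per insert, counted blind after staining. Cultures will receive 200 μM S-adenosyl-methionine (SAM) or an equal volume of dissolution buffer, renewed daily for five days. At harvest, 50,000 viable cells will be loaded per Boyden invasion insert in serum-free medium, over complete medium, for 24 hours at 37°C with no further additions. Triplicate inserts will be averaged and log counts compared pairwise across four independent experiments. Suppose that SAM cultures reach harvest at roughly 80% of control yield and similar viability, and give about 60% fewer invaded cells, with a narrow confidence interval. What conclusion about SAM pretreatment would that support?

Invaded cell counts depend on how many cells remain alive and divide during the assay, as well as on their ability to cross the matrix. Lingering growth inhibition or death could therefore mimic reduced invasion, but it would have to leave only about 40% as many cells within 24 hours to explain this result.

The harvest data suggest a much smaller effect. A yield of 80% after five days corresponds to roughly a 4 to 5% shortfall per day, and loading equal viable numbers removes the accumulated difference. Even if the entire 20% deficit recurred during the assay, the corrected invasion ratio would be 0.4 divided by 0.8, still a 50% reduction. Sudden death on transfer to serum-free medium is conceivable, but similar harvest viability and the absence of further SAM give little reason to expect it on the scale required.

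The result would support the conclusion that five days of pretreatment with 200 μM SAM reduces SKhep1 invasion in this assay by about 60%, well beyond its modest effect on growth, with the effect evident during the day after withdrawal. It would not distinguish reduced matrix degradation from reduced motility or attachment.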